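A collection step distorts comparisons when it loses more from some groups than others. Biologists testing migration count cells stuck beneath a membrane, missing those that crossed and fell away. A treatment that weakens adhesion can therefore appear to hinder movement.

Food microbiologists can suffer the loss on a computer. Their assay for one bacterial gene also copies a relative, and deleting those extra sequences makes species that yield mostly the relative seem rare. Each omission falls unevenly.

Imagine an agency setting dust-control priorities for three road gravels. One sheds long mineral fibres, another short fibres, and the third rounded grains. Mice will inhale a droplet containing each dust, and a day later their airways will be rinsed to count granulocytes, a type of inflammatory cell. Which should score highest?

A rinse reports only what it dislodges, so a group whose cells are harder to retrieve will read low. Cells remaining in the lung are this experiment's deleted sequences. Even if the long fibres inflame most, they may not top the count, possibly because congested regions give up few cells. Evidence is limited, but the ranking can reverse, misdirecting the agency's effort.

Sequences can be restored to a total, whereas this loss has no known correction. Each group, including controls, needs additional mice whose unrinsed lungs are preserved at the same time. Someone unaware of the treatments should score sections from every lobe, and priorities should rest on both counts and tissue damage.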